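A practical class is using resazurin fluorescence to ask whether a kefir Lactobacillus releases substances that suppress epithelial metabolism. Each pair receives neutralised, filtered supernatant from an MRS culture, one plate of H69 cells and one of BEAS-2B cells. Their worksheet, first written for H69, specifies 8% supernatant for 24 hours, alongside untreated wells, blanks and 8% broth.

**Why might the worksheet dose mislead on BEAS-2B?**

MRS itself harms cells, and tolerance differs between lines. About 3% can halve the BEAS-2B MTT signal in a day, while H69 withstands roughly tenfold more before losing as much. Those values are provisional and need checking with resazurin, but a different dye will not protect the cells.

**Does dividing by the 8% broth wells fix this?**

No. If broth has removed most of the signal, little remains for bacterial products to reduce, and the quotient is largely noise.

**What should the class do instead?**

They should run pH-matched sterile broth and supernatant in parallel, halving from 4% to 0.0625% on both lines and adding doses towards 40% for H69. Viability is 100 × (treated − blank)/(untreated − blank). They should then choose a dose at which broth leaves both lines near 90% or better, possibly well below 1%, and compare supernatant viability divided by broth viability there. Curves that lie on top of each other demonstrate no extra bacterial effect.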